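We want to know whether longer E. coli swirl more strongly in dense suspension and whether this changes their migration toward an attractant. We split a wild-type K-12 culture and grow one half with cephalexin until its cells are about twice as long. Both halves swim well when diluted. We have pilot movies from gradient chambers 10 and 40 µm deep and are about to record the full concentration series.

Settle adhesion before recording. Cephalexin elongation can strongly increase autoaggregation through Antigen 43, the adhesin encoded by flu, so your cultures may differ in stickiness as well as length. Dilute cells rarely meet, so neither normal swimming nor normalization to dilute values excludes this.

1. Compare clumping in both cultures by microscopy or settling, at your highest density and longest observation time. Clumps could inflate velocity correlations and reduce drift, although the direction and size of the bias are not established.
2. If Antigen 43 causes clumping, use Δflu for both lengths, so that the backgrounds match. A strain that stays dispersed needs no deletion.
3. Validate the mutant. Untreated, it should resemble its parent in collective motion and chemotaxis. Elongated, it should swim normally and stay dispersed. Until then, attribute nothing to shape.
4. Record volume fractions from about 0.0005 to 0.1 at several chamber heights. Measure density where you image, because chemotaxis redistributes cells, and verify the gradient with dye.
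5. Fourier transform the velocity field and compute E(q) = q⟨|ṽ(q)|²⟩/(A⟨v²⟩), with A the imaged area. The high-density peak q* gives vortex size π/q*. Subtract the dilute E(q*) to obtain the collective amplitude.
6. Measure swimming speed v₀ at every density, because it can double. In differential dynamic microscopy, use only the low-q plateau for long cells, since higher q underestimates their speed.
7. Divide drift by the motile fraction and v₀². Normalize to each condition's dilute value, because isolated long cells already chemotax better.
8. Plot this coefficient against collective amplitude. A shared curve suggests that length acts through collective flow.

Without adhesion, longer cells may swirl less at equal volume fraction in deep chambers and show no difference in shallow ones. The evidence is narrow, so check both depths in your strain.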